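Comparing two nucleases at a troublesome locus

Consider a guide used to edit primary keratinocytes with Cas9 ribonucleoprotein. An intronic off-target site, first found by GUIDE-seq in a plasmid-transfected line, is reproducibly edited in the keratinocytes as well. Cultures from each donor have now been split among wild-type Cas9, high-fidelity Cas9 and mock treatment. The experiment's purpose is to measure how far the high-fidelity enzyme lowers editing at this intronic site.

The origin of a candidate matters when cell-line hits are used to vouch for a guide's overall specificity. Primary cells may be edited elsewhere, which is why that claim requires testing homology predictions alongside the hits. In this case the locus is already confirmed in keratinocytes and is itself the subject of the measurement, so an ordinary paired comparison suffices.

Deep-sequence the intronic site and the intended target in all three groups. Subtract mock background, compare the enzymes within each donor, and check that on-target editing and viability hold up. Attribute any improvement to this locus only.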